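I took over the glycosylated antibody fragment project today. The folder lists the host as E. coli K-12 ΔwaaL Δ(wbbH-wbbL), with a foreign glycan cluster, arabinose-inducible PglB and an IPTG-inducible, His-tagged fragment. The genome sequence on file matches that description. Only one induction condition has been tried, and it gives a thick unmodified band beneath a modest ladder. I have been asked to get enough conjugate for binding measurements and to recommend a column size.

Most people would begin by adjusting induction so that the transferase can keep up with the carrier. Is there any reason for me to do something else first?

There would be if this were K-12 with only waaL removed. Such a strain keeps native O-antigen genes that can depress foreign glycosylation, and with low conversion I would try deleting wbbH through wbbL before tuning. But that block is already absent here, and the sequence confirms it. Those genes cannot be causing this result, so ordinary optimisation is the right place to start.

First I will put a number on the present condition. I need an unsaturated anti-His blot, from which I will take the background-corrected signals of the whole ladder, G, and the unmodified band, U, and calculate G/(G+U). A culture lacking PglB and a second blot with glycan antiserum will tell me whether the ladder is real.

Next I will confirm that the cluster plasmid still works by putting it into a ligase-positive strain and immunostaining the cells. A positive result will only show that the glycan can be made there.

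Then I will vary arabinose and IPTG in a small grid, keeping the medium, the density at induction, the temperature and the harvest time fixed. Weak PglB expression can leave a carrier almost bare, so I particularly want to see more transferase paired with less fragment. I will record growth too, since overproducing a membrane protein can burden the cells. If nothing in the grid helps, I will look at cluster expression and precursor supply.

For the best few conditions, I will purify the product and assay conjugate sugar per litre. Turning down the fragment could improve the ratio without giving me any more material, so yield will settle the choice.

Finally, I will run a pilot under the winning condition and base the column size on its yield and total tagged protein load. The host stays as it is, and I can start overnight cultures this evening.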